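Take an organism out of its usual surroundings and you may underestimate what it can endure. Heartworm larvae reared in dishes stop moving at drug levels that animal-reared larvae shrug off. The likely reason is that they develop poorly, although they remain active for weeks.

Staphylococcus aureus offers a looser example. Targocil prevents its growth in laboratory broth, but even a great excess can fail to stop the targeted wall polymer building up in serum. That cause is unknown, so the cases share a pattern and not necessarily a mechanism.

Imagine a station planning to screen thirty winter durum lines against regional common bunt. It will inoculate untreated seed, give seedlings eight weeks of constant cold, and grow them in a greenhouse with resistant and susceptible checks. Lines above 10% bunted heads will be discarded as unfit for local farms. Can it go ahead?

Once more, a stand-in environment is deciding real-world resistance, and such tests lean towards defeat. The greenhouse is the dish or broth, and bunt is the drug. Bread wheat that resists outdoors can fail under this regime, probably from prolonged chilling. Durum may do likewise, and good lines would be lost.

The station should not assume that the 10% cutoff transfers indoors. Before discarding anything, it should add autumn-sown plots with the same spore batch, in at least two randomized blocks over two seasons. Comparing verdicts line by line should reveal whether durum is affected. Field results should decide, and indoor failures should remain unresolved for lines that cannot overwinter outside.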